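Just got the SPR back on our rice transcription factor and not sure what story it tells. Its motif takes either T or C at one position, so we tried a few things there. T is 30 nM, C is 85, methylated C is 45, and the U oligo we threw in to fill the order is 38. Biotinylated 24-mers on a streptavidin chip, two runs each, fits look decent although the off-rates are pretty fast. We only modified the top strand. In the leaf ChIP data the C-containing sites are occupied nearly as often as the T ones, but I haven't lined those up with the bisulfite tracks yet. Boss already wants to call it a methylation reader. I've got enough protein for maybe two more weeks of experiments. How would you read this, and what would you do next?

I'd call it methylation tolerant, with a possible mild preference. Adding the methyl improves binding 1.9-fold on C, while the 1.3-fold on U is probably within your error. That doesn't rule out methyl recognition, since a complex may rearrange around U and recover the lost energy, so give C versus methyl-C more weight. T also beats methyl-C, so base pair identity may matter too. "Reader" is a lot to hang on 0.4 kcal/mol from two runs.

Do the bisulfite comparison first, since it costs no protein. Ask whether that cytosine is more methylated at occupied than unoccupied C sites, matching for accessibility and separating CG, CHG and CHH. If occupied sites are mostly unmethylated, methylation doesn't explain your ChIP.

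Also check that C and methyl-C were paired with G, because reusing the T oligo's bottom strand would create mismatches. If the context is CG or CHG, order the methylated bottom strand now, as full methylation could strengthen or reverse the effect.

Spend week one comparing unmethylated, both hemimethylated and fully methylated duplexes alongside T, in three independent runs. With fast off-rates, use steady-state fits over roughly 3 nM to 1 µM on a low-density surface. In week two, confirm by competition fluorescence anisotropy. A reproducible preference plus enrichment at methylated sites would give your boss a reasonable case.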